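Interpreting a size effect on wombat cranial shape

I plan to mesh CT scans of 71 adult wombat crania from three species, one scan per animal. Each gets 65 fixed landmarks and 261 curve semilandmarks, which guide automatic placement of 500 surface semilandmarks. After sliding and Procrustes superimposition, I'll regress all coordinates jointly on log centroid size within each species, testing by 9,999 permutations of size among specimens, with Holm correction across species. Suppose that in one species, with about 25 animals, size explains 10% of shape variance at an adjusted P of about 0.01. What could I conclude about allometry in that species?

With 826 points and about 25 animals, it is natural to wonder whether the interdependent semilandmarks inflate significance. They would if you treated points as independent observations, but you permute size among whole specimens. Every permutation preserves the correlations among points, so the null distribution already accounts for their redundancy. Dense sampling does weight the result towards heavily covered surfaces, which affects what the percentage describes without invalidating the test.

The effect size needs a little more care. With 25 animals, an unrelated predictor explains about 1/24, or 4%, of variance on average, so your 10% corresponds to roughly 6% after adjustment. Sex or locality could also contribute if they differ substantially in both size and shape. Wombats are only weakly dimorphic, so locality is the more useful one to check, and it would mainly affect your explanation of the association.

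You could conclude that this species shows statistically supported, modest static allometry: adult cranial shape changes with size, although most variation is unrelated to it. Plot predicted shapes at the smallest and largest sizes to describe the change. The result would not establish a growth trajectory, or show that allometry is stronger than in a species that missed significance.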